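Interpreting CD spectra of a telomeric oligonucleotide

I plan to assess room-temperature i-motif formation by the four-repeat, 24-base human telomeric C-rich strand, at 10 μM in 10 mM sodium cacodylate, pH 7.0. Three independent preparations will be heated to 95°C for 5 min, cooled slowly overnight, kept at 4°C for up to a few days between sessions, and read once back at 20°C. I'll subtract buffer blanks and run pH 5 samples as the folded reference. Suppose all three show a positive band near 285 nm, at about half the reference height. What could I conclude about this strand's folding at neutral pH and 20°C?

A maximum near 285 nm, especially with a trough near 260 nm, points to i-motif, since the unfolded strand peaks closer to 275 nm. The unfolded strand still contributes at 285 nm, however, so half the reference height does not mean half folded.

The larger question is when that structure formed. At pH 7 this sequence is only marginally stable, and days at 4°C favour folding much more than 20°C does. Near neutral pH, i-motifs can fold and unfold slowly, so structure gained in the fridge could survive a reading taken soon after warming. All three preparations share that history, so their agreement cannot exclude this.

Anneal a fresh sample down to 20°C without ever chilling it, and follow it alongside a refrigerated sample held at 20°C for hours to a day or more. Convergence on the same spectrum would identify the equilibrium state.

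For now, you could conclude that some i-motif is present after cold storage and rewarming, but not that it forms or remains stable at pH 7 and 20°C.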